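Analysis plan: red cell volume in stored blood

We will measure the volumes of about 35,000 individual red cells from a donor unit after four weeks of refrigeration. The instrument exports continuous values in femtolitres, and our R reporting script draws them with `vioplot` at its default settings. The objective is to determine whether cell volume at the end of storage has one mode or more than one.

A single bulge in the routine figure will not count as a finding of unimodality. Even at this sample size, its smoothing can erase the valley between equal subpopulations roughly 2.5 within-group standard deviations apart.

We will apply Hartigan's dip test with `diptest::dip.test`, treating p < 0.05 as evidence against one mode, and locate peaks by comparing `DataVisualizations::MDplot` with a narrow-bin histogram. Negative findings will read "no evidence of multimodality". They will name the functions used and give the detectable separation, estimated from 100 simulated samples per setting at separations of 2 to 3 standard deviations.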